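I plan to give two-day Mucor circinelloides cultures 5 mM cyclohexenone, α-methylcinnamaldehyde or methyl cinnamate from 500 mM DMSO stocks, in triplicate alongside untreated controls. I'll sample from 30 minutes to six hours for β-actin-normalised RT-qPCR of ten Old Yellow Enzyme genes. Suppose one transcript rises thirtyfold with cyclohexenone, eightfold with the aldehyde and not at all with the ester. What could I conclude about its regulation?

Treated and untreated cultures differ in solvent as well as substrate, since a hundredfold dilution of each stock leaves 1% DMSO. That could alter fungal transcription, and the untreated control does not cancel it. However, the methyl cinnamate cultures receive the same DMSO and show no rise. For the solvent to explain the induction, the ester would have to suppress an eightfold or larger response almost exactly to baseline throughout the time course. That is unlikely, so the ester effectively serves as a vehicle control for this transcript.

Normalisation also assumes that β-actin behaves alike in all cultures. Cyclohexenone at 5 mM is a thiol-reactive stress and could lower actin mRNA, inflating the ratio. To create the whole effect, actin would have to fall by about five cycles with cyclohexenone and three with the aldehyde, relative to a steady target. A shift of roughly one cycle is more plausible, and would change the magnitudes while preserving the pattern. A collapse would also show in raw actin Cq values at equal RNA input, and as a shared apparent rise across the other nine genes.

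Finally, equal nominal doses do not give equal chemical exposure. The ester is poorly soluble and a much weaker Michael acceptor, while cyclohexenone is soluble and reacts readily with glutathione. These differences are large enough to account for the ranking, so they limit conclusions about the sensing mechanism, although the induction remains real.

The supported conclusion is that this transcript is induced in a compound-dependent way: strongly by cyclohexenone, moderately by α-methylcinnamaldehyde and undetectably by methyl cinnamate under these conditions, with DMSO not the cause. This fits a response to reactive enones and enals. It does not distinguish dedicated substrate sensing from general electrophile stress signalling, or establish which compounds the encoded enzyme reduces.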